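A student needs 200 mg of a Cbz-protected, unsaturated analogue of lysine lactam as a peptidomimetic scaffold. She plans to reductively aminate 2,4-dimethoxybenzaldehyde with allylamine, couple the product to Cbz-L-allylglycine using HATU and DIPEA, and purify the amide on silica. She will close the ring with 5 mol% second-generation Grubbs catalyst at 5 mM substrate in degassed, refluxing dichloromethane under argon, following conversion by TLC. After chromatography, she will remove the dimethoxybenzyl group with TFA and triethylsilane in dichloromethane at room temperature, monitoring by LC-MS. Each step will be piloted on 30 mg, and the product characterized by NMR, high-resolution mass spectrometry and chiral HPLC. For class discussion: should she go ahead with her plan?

Tracing the atoms shows that the route leads to the intended skeleton. Reductive amination gives N-allyl-dimethoxybenzylamine, and coupling gives a diene that loses ethylene to form a seven-membered ring. That ring contains the nitrogen, carbonyl carbon, alpha carbon, two methylenes and two alkene carbons, as an unsaturated lysine lactam should.

Coupling to a secondary amine could be slow enough to allow some racemization, but Cbz protection suppresses the usual oxazolone pathway, and chiral HPLC is already planned. The tertiary amide should tolerate silica. Its NMR signals may be doubled by rotamers, which would not imply impurity.

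During metathesis, the diene could be diverted into oligomers or isomerized alkenes. The dimethoxybenzyl group makes the conformation needed for closure accessible, while 5 mM substrate favors cyclization. Ruthenium decomposition products can shift an N-allyl double bond to give an enamide, but degassed dichloromethane at roughly 40°C is a mild setting. Chromatography removes most ruthenium before silane is introduced, limiting metal-catalyzed reduction or hydrosilylation. An isomer would escape detection by mass, but should be evident by NMR.

Deprotection is the least certain step. Dimethoxybenzyl amides can cleave slowly, and prolonged exposure to strong acid can erode Cbz. Nevertheless, Cbz generally survives room-temperature TFA in dichloromethane well enough for selective cleavage. Triethylsilane traps the released cation and is unlikely to reduce an unconjugated, disubstituted alkene under these conditions. Incomplete cleavage, Cbz loss and reduction all give distinct masses, so the monitored pilot would expose them before the bulk is committed. Scale is manageable too, since 200 mg is roughly 0.7 mmol and requires only a few hundred milliliters of metathesis solvent after allowing for losses.

She should go ahead as planned. The route is likely to work, and the main remaining risk, slow deprotection with some loss of yield, is adequately covered by her pilots and monitoring.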